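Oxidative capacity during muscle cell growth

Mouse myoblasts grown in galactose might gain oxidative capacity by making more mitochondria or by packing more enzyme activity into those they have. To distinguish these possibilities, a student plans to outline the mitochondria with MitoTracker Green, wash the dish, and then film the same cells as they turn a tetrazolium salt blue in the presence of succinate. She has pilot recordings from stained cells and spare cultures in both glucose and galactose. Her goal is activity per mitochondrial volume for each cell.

Replace the dye with matrix-targeted GFP before collecting more data. Even 200 nM MitoTracker Green for 15 minutes can lower maximal succinate dehydrogenase activity. Neither extensive washing nor bypassing the respiratory chain with an artificial electron carrier prevents this. The pilot rates are therefore probable underestimates, however straight the traces. No general correction exists, so assay unlabelled sister cultures to find the true capacity and the bias.

Evidence for the inhibition is limited to one dose in airway smooth muscle, where GFP has no detectable effect on activity. Myoblasts need their own controls.

1. Incubate adherent cells with CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, then wash with PBS. Do not automatically copy the 48-hour serum withdrawal used for airway muscle, since it encourages myoblasts to differentiate.
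2. Choose evenly labelled cells that do not overlap. Collect 0.5 µm confocal slices, deconvolve and threshold them, and divide mitochondrial volume by cell volume to obtain volume density.
3. Add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. Titrate succinate to confirm saturation.
4. Record calibrated optical density (OD) at 570 nm every 15 seconds, omitting the nucleus. Fit the linear period, roughly eight minutes, and subtract the succinate-free slope.
5. Calculate formazan production as (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Use optical slice thickness as path length after verifying that OD scales with it. Divide the rate by volume density.
6. Confirm that labelled, imaged cells match unlabelled cells in activity, using 20–30 per group.

Keep one label for both media, because GFP gives higher volume densities than MitoTracker Red. The final value describes enzyme capacity under assay conditions and does not measure ongoing respiration.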